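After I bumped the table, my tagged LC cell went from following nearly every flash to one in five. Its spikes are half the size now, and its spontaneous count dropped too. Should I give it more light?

Not yet. The bump most likely moved the electrode away from the cell, and the smaller spikes are now slipping under your detection threshold. That would explain losing both evoked and spontaneous counts, whereas weaker light wouldn't halve spike height.

Look at the raw trace after 20 or so flashes. If small spikes are still there at the usual latency, the cell is following fine. Lower the threshold or redo the template, provided they stand clear of the noise and neighbouring units.

To recover the amplitude, let the tissue settle for five to ten minutes, then move in steps of a few microns, reversing if the spikes shrink. If they have become broad or notched, or you saw a burst of firing at the bump, the cell may be injured. Back off slightly and wait, and find another if it keeps fading.

If isolation and spontaneous rate recover but flashes still fail, check whether the fibre shifted or its connector loosened. Only then try a modest increase in power.

Note the time of the bump and analyse the two periods separately. Your earlier tagging still stands, but repeat it at the original power and compare waveform and latency before calling this the same cell, since its LC neighbours may be tagged too.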